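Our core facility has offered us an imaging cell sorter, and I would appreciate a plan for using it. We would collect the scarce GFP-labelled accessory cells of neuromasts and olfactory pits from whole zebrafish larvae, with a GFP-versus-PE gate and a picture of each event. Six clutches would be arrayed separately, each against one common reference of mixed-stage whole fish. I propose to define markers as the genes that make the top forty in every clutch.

Agreement among clutches will not establish which organ a gene comes from. Pancreatic enzymes can fill the leading places in this comparison despite gating and visual inspection, and a cutoff of forty would discard real markers lying near 100 to 150 or beyond.

Spend one session sorting carriers and their reporter-negative siblings with the same settings. Quantify elastase 2 and a trusted target marker by qPCR in whatever each yields, in whole clutchmates of the same age and in the common reference.

If the reference's younger fish make trace carry-over look like enrichment, all six arrays will share that error. Replace it with clutchmate RNA when elastase is enriched against the common reference only. If pancreatic cells are actually being collected, the excess may remain against clutchmates too. In that event, try a stricter gate where siblings register as positive, or larvae with the viscera removed where they do not. Repeat the qPCR to see whether elastase declines and the target marker stays.

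Finally, group the high-ranking genes by tissue and flag any block from an unrelated organ. Drop the top-forty rule, sample at least the first 150 genes, and define markers by their in situ pattern in intact larvae.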